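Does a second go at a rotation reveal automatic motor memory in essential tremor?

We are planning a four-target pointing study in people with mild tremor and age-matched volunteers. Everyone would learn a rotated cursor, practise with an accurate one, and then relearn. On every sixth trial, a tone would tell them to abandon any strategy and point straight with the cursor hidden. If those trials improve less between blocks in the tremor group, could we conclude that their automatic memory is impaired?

Hidden-cursor probes inserted among aimed reaches can rise faster the second time even though the final aftereffect falls. That early advantage has only marginal support, drawn from revisiting data on adults doing tasks such as a cued 45° rotation. Assume the risk extends to your patients and probe schedule. A group difference would not establish impaired implicit memory, because the comparison group's gain need not be implicit savings at all.

Remove the switching and run the following, counting one reach to each target as a cycle.

1. Measure baseline over 10 cycles without a cursor and 10 with an accurate one.
2. Run 100 cycles with the cursor's direction clamped 15° from the target. Explain that they should ignore it and always point straight.
3. Run 10 cycles without feedback. This aftereffect block catches decreases that probes can miss, though it does not give early learning rate.
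4. Wash out over 60 cycles. Reverse the clamp until median hand direction stays within 5° of the target for six cycles, then supply at least 30 accurate cycles.
5. Repeat steps 2 and 3, keeping pauses the same.
6. Compare baseline-corrected angles in clamp cycles 3–7, the last ten and the first aftereffect cycle. Report any late-washout offset or rebound after breaks as residual adaptation, which can resemble savings.

The essential addition is a first-exposure control within each population. In adult reaching, the aftereffect is about 3–5° smaller following feedback washout, and lengthy accurate-cursor practice weakens even initial adaptation. Without that control, a different response to washout feedback would look like a different memory of the perturbation.

Describe your outcome as recalibration, because clamps could miss savings in other implicit processes. Randomize both patients and volunteers to either two exposures or one exposure after matched accurate practice, and test whether the gap between those arms differs with tremor.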